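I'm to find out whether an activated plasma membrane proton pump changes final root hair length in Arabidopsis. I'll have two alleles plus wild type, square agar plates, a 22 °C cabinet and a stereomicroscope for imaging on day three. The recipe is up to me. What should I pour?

These roots will spend days exporting something into a gel that nobody refreshes. Anything trapped like that can shift the local chemistry until it drives the result. I'm reminded of Haemophilus cultures, which turn their broth acidic and have more survivors next morning if started alkaline, probably because the base mops up waste.

My mutants will be the heavy acid producers, and low pH shortens hairs. I could end up blaming the pump for what the agar did.

The usual 0.5 g/L MES won't hold them: activated lines come out shorter than wild type there, but longer at 10 mM. Rather than borrow the alkaline start, I'll pour both strengths at pH 5.7, with 1.95 g/L anhydrous MES in the stronger, sow every genotype on each, and test for a genotype-by-buffer interaction.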